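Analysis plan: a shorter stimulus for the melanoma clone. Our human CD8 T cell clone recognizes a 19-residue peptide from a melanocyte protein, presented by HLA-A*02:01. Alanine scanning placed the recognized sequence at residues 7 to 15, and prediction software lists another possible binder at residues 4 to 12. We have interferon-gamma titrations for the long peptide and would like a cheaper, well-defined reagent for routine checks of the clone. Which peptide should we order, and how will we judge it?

We will order residues 7 to 15, with free termini and no added flank.

Trimming this closely would be risky for an MHC class II epitope. That groove is open at both ends, and native residues as far as four positions before the core can contribute severalfold to potency. There we would keep them by default, even if they overlapped another binding register.

This clone, however, is restricted by HLA-A*02:01, a class I molecule. Its groove is closed and normally holds the peptide's own termini in conserved pockets. Extra upstream residues usually hinder loading until they are cleaved off, so the ordinary minimal peptide is the right choice.

We will titrate the nine-residue peptide beside the long one, using the same presenting cells and an unstimulated control. For each, we will fit response = baseline + (maximum − baseline) × dose / (EC50 + dose). We will adopt the short peptide if repeated runs show equal or better potency and an undiminished maximum. The other predicted binder requires no change to this design.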